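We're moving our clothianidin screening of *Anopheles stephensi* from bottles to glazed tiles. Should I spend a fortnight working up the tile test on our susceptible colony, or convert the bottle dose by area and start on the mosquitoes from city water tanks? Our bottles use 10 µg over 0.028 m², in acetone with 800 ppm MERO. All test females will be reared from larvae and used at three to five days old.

Unknown age often muddies field comparisons, but rearing your own adults removes that concern.

What decides it for me is that you would be carrying a pass mark into a new test format. A threshold means something only while it kills susceptible animals, and changing how a compound is presented can change that at the same nominal dose.

Area conversion works tolerably for insecticides in plain acetone. Those needing MERO, as yours does, can lose roughly 10- to 200-fold in potency on tiles, and nobody knows why. Nearly all your tank mosquitoes could survive and be labelled resistant even if fully susceptible.

So take the fortnight. Settle MERO first, since clothianidin is much more sensitive to it on tiles: try 2000 ppm, with MERO-only controls for tolerance. Holding that constant, expose the colony to fivefold steps from 500 down to about 0.006 mg/m². Add doses around the transition, and confirm nearly complete kill on separately coated batches. Use twice the LC99.9 as a provisional discriminating dose, and fix the volume and timings. Then test the tank mosquitoes alongside the colony, keeping standard bottles for any formal report.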